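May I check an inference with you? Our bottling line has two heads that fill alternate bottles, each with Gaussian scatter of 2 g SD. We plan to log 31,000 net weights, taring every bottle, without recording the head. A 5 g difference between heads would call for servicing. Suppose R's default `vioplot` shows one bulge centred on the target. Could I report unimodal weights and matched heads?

Variation in the glass would be most people's objection, but taring each bottle removes it.

The weak link is that you would infer absence from a picture that blends neighbouring values. Blending can level a real depression, and a missing feature tells you something only if the method could have shown it.

A 5 g offset is 2.5 SD. It gives two true peaks, yet default `vioplot` renders them as one at your sample size, probably because it blends too widely. One head could run 2.5 g heavy and the other 2.5 g light, and you would pass them both.

So that bulge alone supports neither "unimodal" nor "matched". Run `diptest::dip.test` on unrounded weights and replot with `DataVisualizations::MDplot`. Overlay a Gaussian centred on the median with an SD of IQR/1.349, and look for shoulders or a flat top, which suggest a mixture. If nothing appears, write "no evidence of multimodality". Offsets below 4 g give a truly single peak, so before calling the heads matched, weigh a labelled set of bottles from each and compare the means.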